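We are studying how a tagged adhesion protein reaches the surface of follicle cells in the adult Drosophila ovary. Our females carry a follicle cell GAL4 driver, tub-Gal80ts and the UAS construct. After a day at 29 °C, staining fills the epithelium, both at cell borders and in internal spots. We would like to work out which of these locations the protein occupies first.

The usual long induction superimposes molecules of every age, hiding their order. Separating them requires a brief pulse. If cells escape Gal80ts at different times, which is plausible but untested, the earliest should stand out individually while their neighbours remain blank. Their protein, being young, should still occupy the endoplasmic reticulum.

Therefore, try two hours at 29 °C, search full-depth stacks for isolated cells with perinuclear, Calnexin-positive puncta, and chase at 18 °C, fixing hourly. This timing comes from wing disc Notch, so lengthen the pulse if nothing appears and shorten it if cells merge.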